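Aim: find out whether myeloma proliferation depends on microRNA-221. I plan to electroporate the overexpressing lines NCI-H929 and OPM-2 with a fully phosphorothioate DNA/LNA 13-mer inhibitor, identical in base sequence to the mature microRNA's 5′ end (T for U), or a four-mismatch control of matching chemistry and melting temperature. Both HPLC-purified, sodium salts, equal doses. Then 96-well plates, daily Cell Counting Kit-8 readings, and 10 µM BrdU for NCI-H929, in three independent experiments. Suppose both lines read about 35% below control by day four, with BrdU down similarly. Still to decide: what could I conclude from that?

Your inhibitor has to base-pair with microRNA-221, which requires the reverse complement of its sequence. As described, the 13-mer is identical to the microRNA's 5′ end, so it is a sense oligonucleotide and cannot sequester the mature strand. LNA chemistry will not rescue that orientation.

What, then, could reduce growth by 35%? Phosphorothioate LNA oligonucleotides can bind unintended RNAs and proteins in a sequence-dependent way, and yours might also pair partly with the passenger strand or precursor. Four substitutions can remove such effects even with matched chemistry and melting temperature. Toxicity of this size is plausible, and agreement between BrdU, CCK-8 and both lines does not identify its cause.

You could conclude only that this oligonucleotide reduces proliferation relative to its control, most likely through an off-target effect. It would not establish dependence on microRNA-221. Check the ordered sequence, and if it really is sense, replace it with the reverse complement covering the seed and redesign the mismatch control. Then confirm inhibition through derepression of a microRNA-221 reporter and a target such as p27, and reproduce the growth effect with a second antisense inhibitor.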